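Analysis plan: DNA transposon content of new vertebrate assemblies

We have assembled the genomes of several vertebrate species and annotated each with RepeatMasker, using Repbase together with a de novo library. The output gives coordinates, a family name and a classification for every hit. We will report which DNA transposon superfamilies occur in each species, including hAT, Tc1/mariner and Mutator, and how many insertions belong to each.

Each hit arises when genomic sequence matches a library consensus and inherits its label. One misclassified consensus therefore misassigns all its copies, and de novo families classified against Repbase can inherit the mistake. Because vertebrate Mutator labels have lacked transposase support, we will validate families before counting, starting with those.

1. We will translate each contributing consensus in six frames and compare it with trusted transposases, including diverse Mutator-like, hAT and P proteins. Entries under test will be excluded from the references.
2. We will profile-align candidates to their superfamily's curated DDE domain, requiring the three catalytic residues and surrounding blocks to line up. Alignable but doubtful candidates will enter a maximum-likelihood tree.
3. Families lacking a transposase will qualify only if shared termini and target site duplications link them to a validated family.
4. We will seek missed families by tBLASTn and validate them likewise. Withheld divergent transposases will test our sensitivity.

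Only validated families will contribute to totals, with other hits listed separately. Where none pass, we will report "none confirmed" and footnote the raw count, without claiming absence.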